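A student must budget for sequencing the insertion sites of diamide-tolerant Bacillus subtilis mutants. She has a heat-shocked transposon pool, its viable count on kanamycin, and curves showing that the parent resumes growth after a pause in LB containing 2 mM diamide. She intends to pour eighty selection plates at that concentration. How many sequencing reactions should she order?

She should titrate diamide on agar before ordering anything.

**Why not use 2 mM?** It will probably leave all eighty plates empty. Broth cultures likely recover by consuming diamide together, whereas scattered cells face continual resupply.

**What should she test?** She should try fresh plates at 0, 50, 100, 200, 300 and 400 µM, matching the screen's heat shock, kanamycin and inoculum.

**Which count sets the budget?** She should scale from the dose giving discrete, satellite-free colonies at 40 hours, perhaps 200 µM. Half may admit satellites, and double may yield nothing. Most picks will fail retesting.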